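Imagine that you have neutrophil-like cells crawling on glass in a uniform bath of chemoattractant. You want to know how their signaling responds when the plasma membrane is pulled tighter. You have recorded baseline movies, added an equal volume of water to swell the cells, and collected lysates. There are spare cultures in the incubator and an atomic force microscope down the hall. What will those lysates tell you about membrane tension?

First find a dilution that measurably raises tension, because cells can compensate for a substantial shock. Expect stimulated HL-60 cells to keep both their tether force and their polarity when you go from 280 to 140 mOsm. Around 70 mOsm, expect tension to roughly double and polarity to collapse. Your lysates may therefore come from cells whose tension barely moved.

Set up several doses. To bring volume V from osmolarity C₀ to C, add V(C₀/C − 1) of water, with enough chemoattractant to hold its concentration steady. Reaching a quarter of the starting osmolarity takes three volumes. Watch the cells, since surviving leading edges suggest that they are still compensating.

Next, measure individual cells before dilution and again about five minutes afterward. Touch each with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm, and hold. The step when the tether breaks is your force, F. Discard traces with several steps, which mean several tethers, and tethers lasting over 15 seconds, which acquire actin. Calculate apparent tension as T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J. Take the gentlest dose that reliably raises force within cells.

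At that dose, WAVE2 should leave the membrane and Akt S473 phosphorylation should increase. Severe dilution does other things too, so confirm your signaling result with a 40% radial substrate stretch, using cells plated on a pre-stretched substrate as the control. If you compare genotypes, include their baselines, because a strong shock can erase their differences.

Treat these doses as starting points. Laboratories report mixed results, and the thin evidence at 140 mOsm leaves room for small or brief increases. Neither the exact threshold nor the mechanism is established. Check your own cells, and titrate again whenever you change the cell type, stimulation, medium or timing.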